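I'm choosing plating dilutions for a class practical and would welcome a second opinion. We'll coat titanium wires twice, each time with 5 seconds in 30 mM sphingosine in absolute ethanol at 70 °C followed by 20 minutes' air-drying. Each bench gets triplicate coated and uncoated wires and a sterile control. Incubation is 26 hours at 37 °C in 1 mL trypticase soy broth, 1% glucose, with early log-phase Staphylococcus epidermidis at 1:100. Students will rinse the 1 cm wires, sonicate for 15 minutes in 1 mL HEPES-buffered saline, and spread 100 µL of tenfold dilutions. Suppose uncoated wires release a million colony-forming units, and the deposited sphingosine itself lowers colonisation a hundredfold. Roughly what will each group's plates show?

If the coated plates came out unexpectedly blank while your uncoated and sterile controls behaved, I would look first at sonication. Leftover sphingosine could enter the saline and kill bacteria after they had left the wire, exaggerating the coating's effect. Neither control would reveal that.

As a rough estimate, a 1 cm wire retains a few tenths of a microlitre of coating solution, or around 10 nmol, and the second hot dip partly redissolves the first layer. Releasing all of it into 1 mL would give about 10 µM, which can kill staphylococci in buffer. However, the wire first spends 26 hours in broth, where the medium and bacteria take up readily released lipid, and is then rinsed. If a tenth reached the sonicate, you would have around 1 µM acting briefly on cells that had already survived on the coating. Some loss is possible, but it would need to exceed about thirtyfold to push even the undiluted plate below a countable range. That seems unlikely, though I would dilute and plate promptly.

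Expect the uncoated wires to give about 1,000 colonies at 10⁻², 100 at 10⁻³ and 10 at 10⁻⁴, with confluent or nearly confluent growth from stronger samples. Coated wires should release about 10,000 CFU, giving about 1,000 colonies undiluted, 100 at 10⁻¹ and 10 at 10⁻². I would plate 10⁻² to 10⁻⁴ for uncoated wires, undiluted to 10⁻² for coated wires, and the sterile control undiluted, which should show nothing.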